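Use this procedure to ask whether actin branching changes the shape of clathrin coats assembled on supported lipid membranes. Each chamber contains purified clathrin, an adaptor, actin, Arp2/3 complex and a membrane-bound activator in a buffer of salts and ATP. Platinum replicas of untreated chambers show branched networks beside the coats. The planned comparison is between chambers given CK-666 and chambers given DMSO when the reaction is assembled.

In cultured cells, 2–10% serum lets many branched networks survive CK-666, which is why those experiments call for low serum and a starved control. This reaction contains only purified components in buffer. With serum absent, ordinary direct dosing is appropriate.

1. Leave the buffer and incubation time as they are. Overnight conditioning and hours of pretreatment serve no purpose here.
2. Mix CK-666 with the Arp2/3 complex before starting polymerization, because the drug blocks new branch formation. Use a routine concentration series, for example up to 100 µM.
3. Match the DMSO in every chamber, since solvent can affect membranes and proteins.
4. Include a chamber without Arp2/3 to show how coats look when no branches form.
5. Fix all reactions at the same age and make their replicas together, so that assembly time and processing are comparable.
6. Measure branch density, coat area and curvature on blinded images to avoid scoring bias. Read differences from the DMSO chamber as effects of the drug in this reconstituted system.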